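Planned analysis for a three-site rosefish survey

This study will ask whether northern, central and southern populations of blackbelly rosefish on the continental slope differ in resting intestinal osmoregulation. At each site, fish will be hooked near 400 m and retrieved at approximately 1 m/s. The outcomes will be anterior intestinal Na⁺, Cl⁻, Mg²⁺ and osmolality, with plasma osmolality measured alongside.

The natural first choice is to compare deck dissections across sites. However, newly landed rosefish have anterior Na⁺ over threefold that of recovered fish, osmolality higher by about half, and reduced Mg²⁺. Site differences could therefore reflect responses to capture.

We will instead compare populations after recovery at habitat temperature, about 6°C. Holding will be scheduled for weeks, with water replaced daily and sequential sampling to verify that each population levels off. These resting values have yet to be shown to match those of wild, feeding fish. Deck samples will be analysed separately.

Seawater entry, the suspected cause, will be tested in recovered fish fasted equally. With a non-absorbed tracer in the water of both groups, resting fish will be compared with fish just towed through the ascent's duration and temperature rise.

If the groups are alike, we will report deck and recovered comparisons without assigning a wild baseline. If towed fish hold more tracer and Na⁺ and less Mg²⁺, we will consider deck data affected by capture and base population conclusions on recovered fish.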